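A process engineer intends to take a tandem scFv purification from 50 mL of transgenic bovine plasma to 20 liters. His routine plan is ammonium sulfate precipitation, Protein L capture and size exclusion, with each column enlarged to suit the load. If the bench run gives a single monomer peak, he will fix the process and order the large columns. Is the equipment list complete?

The list needs a Protein G column. From bovine plasma, Protein L yields tandem scFv together with bovine IgG, albumin–product complexes and kappa chain, contrary to what binding charts suggest. A single peak can mislead, because a kappa species of about 50 kDa on nonreducing gels stays with the monomer. He should exchange the neutralized eluate into phosphate-buffered saline at pH 7.2 and collect the Protein G flow-through, leaving most IgG behind. Size exclusion then reduces albumin. He should scale up that sequence and allow for residual kappa chain in the specification.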